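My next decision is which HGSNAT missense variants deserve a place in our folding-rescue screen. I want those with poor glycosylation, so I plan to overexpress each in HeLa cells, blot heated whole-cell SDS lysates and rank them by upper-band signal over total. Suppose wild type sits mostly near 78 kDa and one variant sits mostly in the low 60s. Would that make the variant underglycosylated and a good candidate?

It wouldn't show that. Glycosylated HGSNAT monomer runs at 62 kDa, despite a prediction near 70. The higher band that dominates after direct SDS extraction and heating is probably an aggregate, so my ranking could reflect how the variants behave during sample preparation.

I need to settle band identity first, using split harvests of wild type and variant. Half gets 2% SDS and 65°C in reducing buffer. I'll freeze-thaw the other half six times with protease inhibitors, pellet membranes at 100,000 g for 30 minutes in the cold, and extract overnight at 4°C in Tris-buffered saline with 1% dodecyl maltoside and inhibitors. After another spin, both fractions will sit overnight at room temperature in reducing 2% SDS buffer. With equal cell equivalents loaded, I can see whether the harsh route trades lower band for upper, and whether any upper species stays in the pellet.

Then I'll digest the gentle extracts with PNGase F beside identically incubated no-enzyme controls. I'm dropping the upper-band ratio and choosing candidates by how their monomers respond to digestion.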